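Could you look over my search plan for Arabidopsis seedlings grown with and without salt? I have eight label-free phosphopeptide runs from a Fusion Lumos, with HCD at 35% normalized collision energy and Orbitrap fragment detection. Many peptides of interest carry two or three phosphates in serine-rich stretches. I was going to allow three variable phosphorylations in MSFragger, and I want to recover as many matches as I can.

I would allow no variable phosphorylations at all. At your energy, even triply phosphorylated peptides shed most of their phosphate, so their total added mass and stripped backbone fragments can identify them.

1. Choose labile mode, with S/T/Y mass offsets of 0, 79.96633, 159.93266 and 239.89899.
2. Use delta mass localization with a fragment remainder of −18.01056. Retain neutral loss removal, and leave diagnostic and peptide remainder ions blank.
3. Output the shifts as variable modifications and validate through Percolator at a 1% false discovery rate.
4. Resolve individual positions in PTMProphet's lability mode, omitting phosphoric acid loss, which water loss can mimic.

You may be tempted to keep one variable phosphate beside the offsets for those crowded stretches. That adds many candidates with little supporting signal, and going without it typically yields around 15% more matches. The mixed approach only catches up near an energy of 25.

The margin may differ in plants, so try both on one run. Judge site confidence separately, because extra matches do not guarantee better localization.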